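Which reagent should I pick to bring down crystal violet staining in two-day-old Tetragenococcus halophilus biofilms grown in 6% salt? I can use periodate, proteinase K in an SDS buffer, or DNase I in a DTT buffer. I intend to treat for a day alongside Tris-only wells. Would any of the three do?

Pick DNase I. In these biofilms it lowers staining, whereas your other two preparations increase it. Pipette 10 µl of stock (1 mg/ml in 0.1 M Tris, 1 mM DTT) directly into each well and wait 24 hours.

Swap the Tris-only wells for each reagent's full buffer, or you will confuse enzyme effects with those of DTT or SDS. If you run the other two, remember that colour depends on both retained material and its dye binding. Darkening proves neither growth nor a lack of sugar or protein. Write up the DNase outcome as reduced staining.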